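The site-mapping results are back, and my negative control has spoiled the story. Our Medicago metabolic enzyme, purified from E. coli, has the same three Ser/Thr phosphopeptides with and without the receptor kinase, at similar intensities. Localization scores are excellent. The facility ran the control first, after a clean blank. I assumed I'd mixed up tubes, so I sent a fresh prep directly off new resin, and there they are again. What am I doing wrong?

Probably nothing. My best bet is that the enzyme is already phosphorylated when it comes out of E. coli, which has Ser/Thr kinases of its own. Your blank and fresh prep make carryover and a mix-up very unlikely. The other possibility, if your control contains ATP, is phosphorylation during the incubation, by a copurifying kinase or the enzyme itself. Check whether any site is catalytic too, since enzymes such as phosphoglucomutase normally carry a phosphoserine.

To separate these, compare untouched protein with protein incubated with MgATP alone. If the sites are already there, they came from the culture. If they rise with ATP, add ion exchange or gel filtration, which should reduce a contaminating activity. Ask the facility to look at the unmodified peptides in an unenriched digest as well, because enrichment can make less than 1% occupancy look impressive.

For a clean starting substrate, treat about 100 µg with 400 to 800 units of lambda phosphatase and 1 mM MnCl₂ for an hour at 30 °C. Repurify to remove the phosphatase, add vanadate to inhibit any traces, and confirm that the sites are gone and your enzyme is still active. Then compare active kinase, kinase-dead and no kinase at 0, 15 and 60 minutes.

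Your story may survive, but similar intensities mean you have no evidence yet that the receptor kinase targets these sites. The quickest direct test is radiolabeled ATP followed by a gel, which shows only newly added phosphate and works with your existing prep. ATPγS with alkylation and a thiophosphate ester antibody is an alternative if your kinase accepts it. Include myelin basic protein and look for autophosphorylation, because an inactive kinase would also give you identical samples.

If you see kinase-dependent labeling, remap with Glu-C or chymotrypsin, since trypsin may have missed the real site. If a demonstrably active kinase adds nothing, try coexpression in Nicotiana benthamiana, in case it needs a partner or acts through another kinase.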